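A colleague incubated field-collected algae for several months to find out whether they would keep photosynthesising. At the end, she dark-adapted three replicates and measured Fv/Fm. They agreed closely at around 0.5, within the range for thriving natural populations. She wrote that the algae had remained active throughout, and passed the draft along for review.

Record a rapid light curve before keeping that sentence. Step the light up to an irradiance that saturates fresh material, measure the effective yield Y = (Fm′ − F)/Fm′ at each irradiance E, and calculate relative electron transport, 0.5 × Y × E. A claim of activity needs measurable transport. Long-incubated algae can retain a respectable Fv/Fm with none, because a flash in darkness never tests sustained electron flow. Agreement among replicates does not help, since all can share that condition. If no material remains, the draft should say only that variable fluorescence was still detectable.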